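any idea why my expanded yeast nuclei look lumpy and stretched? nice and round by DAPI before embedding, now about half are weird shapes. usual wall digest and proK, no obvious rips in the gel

Most likely the wall is only partly digested in some cells. Leftover wall restrains swelling, so the nucleus stretches or bulges towards wherever the cell can expand. That would explain why only half are affected, and it can happen without any visible damage to the gel. Even the usual digest can fall short with ageing enzyme or a denser culture.

The quickest check is to stain a piece of your existing gel with a fluorescent NHS ester and compare cell outlines around good and bad nuclei. Small, pinched or lopsided cells around the odd nuclei point to the wall. If the cells have expanded fully and evenly but their nuclei haven't, incomplete proteinase K digestion is my next suspect, especially after heavy fixation. Weak anchoring comes third, and is more likely if the protein stain is faint and the nuclei look frayed. Take a quick repeat stack too, because stretching in the same direction across a field suggests gel drift, which polylysine-coated glass should stop.

For the next batch, harvest in early log phase and split one fixed sample three ways: your usual protocol, fresh wall enzyme for twice as long, and fresh proteinase K for longer (overnight at about 8 units/ml is a common choice). Before embedding, check the wall digest by phase contrast, where digested cells look darker and less refractile. Calcofluor against an undigested control is also useful, though bud scars can stay bright. Look at DAPI again after the wall digest, and if the nuclei are already distorted, shorten that step, spin gently and keep the cells in about 1.2 M sorbitol.

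Too little proteolysis can also leave whole cells small or distorted with the wall gone. If this is pombe with Lallzyme MMX and minimal proteinase K, try omitting any PMSF from the wall digest, since Lallzyme's own protease seems to do part of the homogenisation.

If neither digestion change helps, replace the anchoring stock, shorten fixation and allow about 30 minutes in cold monomer without initiator before gelling. Bear in mind that expansion reveals real unevenness in chromatin, including a DAPI-poor nucleolus that can look like a dent. Lumpy DNA inside a smooth, round nuclear outline needs no fixing.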